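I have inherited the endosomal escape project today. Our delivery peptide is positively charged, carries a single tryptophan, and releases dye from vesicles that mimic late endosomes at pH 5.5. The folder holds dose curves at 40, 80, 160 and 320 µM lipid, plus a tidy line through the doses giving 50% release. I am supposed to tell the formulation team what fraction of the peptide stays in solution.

These curves arise when peptide inserts, defects form and dye leaves for good, so they do not count bound molecules. The line yields only an apparent partition coefficient, possibly several times what tryptophan would give, and I could badly underestimate free peptide. Support for that direction is thin, so I will measure it.

I need dye-free samples across our undiluted incubation concentrations, with matching buffer, temperature and timing. Equilibration may take an hour. I will stir, excite at 280 nm, collect whole spectra and subtract vesicle blanks.

A known peptide concentration in pH 5.5 buffer defines the free log-normal band. Holding its position and width, I will fit each sample with that band plus an adjustable bound band. Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. The team's answer is F divided by total peptide.

I will check for a blue-shifted bound band, fractions between zero and one, and aggregation by dynamic light scattering. Since partitioning can change non-monotonically with both concentrations, I will interpolate between measured conditions.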